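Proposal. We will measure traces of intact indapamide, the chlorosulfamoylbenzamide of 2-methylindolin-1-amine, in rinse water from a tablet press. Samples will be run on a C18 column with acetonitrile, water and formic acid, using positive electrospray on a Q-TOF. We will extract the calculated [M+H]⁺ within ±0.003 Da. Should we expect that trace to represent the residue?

Review. The aminoindoline skeleton made me pause, since a narrow window fails whenever measurement converts a fragile analyte into something of another mass. The free amine is such a case. It can appear mainly at m/z 147.0917 instead of 149.1073, probably through oxidation in the source, and must then be distinguished from its aminoindole degradant by retention time.

That behaviour requires an easily oxidised molecule, however. Your target is the intact drug, whose amino group is acylated. The carbonyl draws electron density from the nitrogen, and indapamide is known to be measured normally as its protonated molecule.

Expect an ordinary [M+H]⁺ peak at the drug's retention time, growing with the amount of residue. I support the method as written, with the proposed window and routine calibration.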